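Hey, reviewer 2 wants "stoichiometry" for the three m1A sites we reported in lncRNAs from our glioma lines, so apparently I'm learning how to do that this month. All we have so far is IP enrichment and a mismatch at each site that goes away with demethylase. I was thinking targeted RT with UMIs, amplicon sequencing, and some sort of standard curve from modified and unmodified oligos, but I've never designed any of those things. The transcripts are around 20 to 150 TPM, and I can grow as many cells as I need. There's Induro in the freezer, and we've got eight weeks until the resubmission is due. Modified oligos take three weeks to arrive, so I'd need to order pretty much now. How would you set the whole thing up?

Your plan is workable and Induro suits it, but oligo curves alone won't establish stoichiometry. RT sometimes reads m1A as A, and that rate may differ between a transcript and a matching oligo, possibly through folding.

Order six RNA oligos today: a modified and an unmodified version of each site, about 60 to 70 nucleotides of native sequence with the site central. Request HPLC purification and m1A-compatible deprotection. Book nucleoside LC-MS too, because rearrangement to m6A escapes intact mass checks and would inflate your estimates.

Give each gene-specific RT primer a 12-base UMI and a PCR handle. Keep both primer binding sites within the oligo, clear of the m1A, so standards and transcripts share an amplicon.

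While waiting, pilot with 0.5 to 1 µg of DNase-treated poly(A) RNA, or rRNA-depleted RNA if the transcripts lack tails. Start at 55°C for an hour, remove leftover primer with exonuclease I and beads, then amplify. Aim for at least 1,000 UMI families per site, with around ten reads each.

In weeks four and five, run 0, 5, 10, 25, 50, 75 and 100% mixtures in yeast RNA at realistic copy numbers. Alongside, run three biological replicates per line, with demethylase, mock and no-RT controls. Dilute oligos in a separate room, since contamination looks like real transcript.

Fit each site separately, allowing curvature because stopped cDNAs drop out. Report background-subtracted mismatch fractions as lower bounds, even if the oligos fail. Add purity-corrected estimates with confidence intervals, stating that they assume equal detection in oligo and transcript, and don't rank the sites. Checking that assumption takes isotope-dilution LC-MS on captured single-site fragments from the same RNA, probably impractical at your abundances within eight weeks.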